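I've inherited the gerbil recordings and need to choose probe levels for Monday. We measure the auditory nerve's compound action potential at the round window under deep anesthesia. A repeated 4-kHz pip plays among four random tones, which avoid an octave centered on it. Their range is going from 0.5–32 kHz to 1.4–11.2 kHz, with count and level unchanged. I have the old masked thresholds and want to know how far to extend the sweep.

A compound action potential reflects synchronized firing at the cochlea's output, before any perceptual sorting of sounds. Narrowing a sparse random masker around a target can cost a behaving listener roughly 20 dB because the target stops standing out. My anesthetized gerbils make no such judgment, so that allowance has no basis here. I'll start from the usual density estimate, using octave widths without the gap: 10 log10(5/2), or about 4 dB. Cochlear tuning and suppression make this approximate, so I'll shift the sweep by 4 dB and bracket threshold normally.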